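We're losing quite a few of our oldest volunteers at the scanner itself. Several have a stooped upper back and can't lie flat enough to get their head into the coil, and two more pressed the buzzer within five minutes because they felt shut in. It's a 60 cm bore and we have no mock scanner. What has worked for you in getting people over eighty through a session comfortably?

For stooped volunteers, the best bet is to raise the pelvis and legs on firm cushions, which tips the upper body back and lowers the head into the coil. Pad any gaps under the neck and shoulders. Failing that, tilt the coil if it allows, or use a roomier one, recording the change because it can affect your measurements.

For anxiety, offer an unhurried trial slide into the bore, a mirror looking out, the fan, and a screened companion with a hand on their ankle. Sending scanner sounds beforehand partly replaces a mock scanner. Talk between sequences, run the T1 first and aim for 20 to 30 minutes.

When booking, ask about claustrophobia and how many pillows they sleep on, and allow 15 extra minutes. Sit them up slowly afterwards, as dizziness is common.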